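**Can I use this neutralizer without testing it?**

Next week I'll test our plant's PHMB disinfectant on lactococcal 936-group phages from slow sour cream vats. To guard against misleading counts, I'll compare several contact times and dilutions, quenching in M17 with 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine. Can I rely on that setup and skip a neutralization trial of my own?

**Best answer:** No. That recipe is a starting point, and any PHMB it leaves active may suppress plaques. Comparing times and dilutions can expose bad counts, but it won't tell you whether the quench worked.

Add identical amounts of phage to quenched disinfectant and to water. If the disinfectant tube comes up clearly short, improve the quench and repeat. When recovery matches, examine your series. Quote a log reduction in plaque-forming units if it is consistent. If titers rebound or disagree beyond control scatter, quote just minimum survival, the highest well-supported titer at or beyond your contact time.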